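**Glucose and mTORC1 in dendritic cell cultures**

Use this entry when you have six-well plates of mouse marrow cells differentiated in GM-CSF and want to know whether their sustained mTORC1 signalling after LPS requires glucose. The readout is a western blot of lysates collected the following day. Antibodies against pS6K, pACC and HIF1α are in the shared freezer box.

People commonly swap glucose for galactose, but galactose sustains respiration, keeping AMPK off and concealing the mTORC1 response.

1. Give LPS for 8 hours in normal medium, because activation initially requires glycolysis.
2. Wash into 10, 2, 0.5 or 0 mM glucose, using dialysed serum to avoid carrying glucose in. **Add no substitute sugar**, so that energy actually becomes limiting.
3. Harvest about 20 hours later, checking viability because dying cells also lose signal.
4. Look for lower pS6K with higher pACC. Do not rely on HIF1α, which can disappear while mTORC1 is still working.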